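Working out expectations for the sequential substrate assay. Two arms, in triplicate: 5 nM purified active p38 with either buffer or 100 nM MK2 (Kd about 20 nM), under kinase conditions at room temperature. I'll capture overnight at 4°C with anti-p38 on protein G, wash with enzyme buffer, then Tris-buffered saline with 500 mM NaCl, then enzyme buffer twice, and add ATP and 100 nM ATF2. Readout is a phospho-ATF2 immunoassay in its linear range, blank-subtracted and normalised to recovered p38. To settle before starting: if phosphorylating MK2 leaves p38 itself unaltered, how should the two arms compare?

Let's follow p38 and whatever travels with it. With 100 nM MK2 and a Kd of 20 nM, roughly 80% of our p38 starts out bound, so MK2 could ride onto the beads and block the docking site that ATF2 needs.

Would enough stay to matter? Assuming a typical association rate of roughly a million per molar per second, the complex lasts about a minute, perhaps longer in the cold. We then wash four times, once in 500 mM salt, which weakens this largely electrostatic docking interaction. Free MK2 leaves with the supernatant, and most bound MK2 should follow. Even if all the bound MK2 survived, resuspending at the original volume would give about 4 nM, which re-equilibrates to occupy only about 15% of p38. Realistic carryover is far lower.

We could also lose p38 during capture or washing, but we normalise to what is recovered. Both arms share the overnight incubation, ADP washes away, and we supply fresh ATP.

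So we expect essentially equal phospho-ATF2 per recovered p38, with an MK2-to-buffer ratio near one. A substantial, reproducible difference would point to a lasting change in p38.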